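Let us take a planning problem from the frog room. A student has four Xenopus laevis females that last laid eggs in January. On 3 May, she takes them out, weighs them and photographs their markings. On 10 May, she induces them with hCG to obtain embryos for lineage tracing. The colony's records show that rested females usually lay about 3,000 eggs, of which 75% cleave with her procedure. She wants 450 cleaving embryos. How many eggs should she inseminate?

She should divide 450 by 0.75 and inseminate 600, with the normal reserve. Now, when would two dates a week apart change our answer? They would if the frogs had ovulated on the first date. We would then expect just as many eggs the second time, but plan for about two-thirds of the earlier cleavage proportion, that decline being the less certain of the two expectations. Look at what happened on 3 May, though. The frogs were only weighed and photographed. This is their first induction since January, so the colony's usual rate applies.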